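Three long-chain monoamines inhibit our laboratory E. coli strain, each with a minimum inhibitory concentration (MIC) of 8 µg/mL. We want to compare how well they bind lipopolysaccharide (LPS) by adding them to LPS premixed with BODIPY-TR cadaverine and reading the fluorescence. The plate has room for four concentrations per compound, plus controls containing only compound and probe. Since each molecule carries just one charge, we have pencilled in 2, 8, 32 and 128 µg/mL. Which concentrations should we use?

Fluorescence reflects both how much probe is released and how brightly it shines. Release can be substantial at a quarter of the MIC. From about twice the MIC, brightness can fall, probably because probe crowds into mixed amine–LPS micelles and quenches itself. Together these effects make a hump, so 32 and 128 µg/mL may read falsely low, even below the critical micelle concentration. LPS-free controls cannot form those micelles.

Therefore use 1, 2, 4 and 8 µg/mL, comparing rising responses at equal molarity. Evidence for this window is limited, so confirm that each curve climbs throughout.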